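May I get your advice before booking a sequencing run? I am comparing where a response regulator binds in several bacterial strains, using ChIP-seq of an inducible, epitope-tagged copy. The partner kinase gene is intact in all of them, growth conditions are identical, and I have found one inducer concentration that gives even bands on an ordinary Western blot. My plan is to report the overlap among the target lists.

Your ordinary Western merges phosphorylated and unphosphorylated regulator into one band. Even with functional kinases, the phosphorylated proportion can be about five times greater in one strain than another. That can mask sites at either end of the range and shrink your overlap.

Book enough sequencing for every strain at two doses, with replicates plus uninduced and untagged controls. Choose a low dose that gives clean peaks, quadruple it, and verify that protein goes up. From the same cultures, run cold, unboiled extracts on Phos-tag gels beside a heated control, dividing the shifted signal by the sum of both bands.

Hold peak thresholds constant and accept either dose as evidence of binding when calculating overlap. Report the doses individually too, since weak binding at low induction may be physiological. Then compare enrichment locus by locus in light of phosphorylation, splitting promoter from non-promoter peaks. Opposite shifts in those classes can reflect phosphorylation, which is why list length says little about activity.

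This has not held uniformly across labs. Check your regulator by repeating the ChIP after disabling the kinase in your most phosphorylated strain.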